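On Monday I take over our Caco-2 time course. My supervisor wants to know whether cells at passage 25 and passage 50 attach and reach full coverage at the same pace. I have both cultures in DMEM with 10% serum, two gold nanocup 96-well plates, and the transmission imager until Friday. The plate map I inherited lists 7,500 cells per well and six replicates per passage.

Before copying that map, I need to think about contact. Cells count only where they lie close to the gold, and serum alone may leave both passages poorly attached. Polyethyleneimine (PEI) should give me better adhesion and a stronger response than bare metal, poly-L-lysine or collagen IV. I'm also raising the seeding to 20,000 for stability, since even 10,000 tends to give a thin, scattered signal.

On Monday morning, I'll coat wells and blanks with 50 µL of sterile 100 µg/mL PEI at 37°C. Two hours later, I'll wash twice in sterile water so free polymer can't poison the cells. The baseline comes next, in warm, equilibrated DMEM with serum, and then I'll exchange that for cells in 100 µL.

Frames every 15 minutes for 72 hours take me to Thursday. I'll use red if sucrose confirms it responds best, deduct mean cell-free intensity, and extract coverage and amplitude. Flat blanks and crystal violet will be my checks.

Reports on PEI are mixed, so each passage also gets uncoated wells. Those will show my actual gain and whether coating conceals a difference.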